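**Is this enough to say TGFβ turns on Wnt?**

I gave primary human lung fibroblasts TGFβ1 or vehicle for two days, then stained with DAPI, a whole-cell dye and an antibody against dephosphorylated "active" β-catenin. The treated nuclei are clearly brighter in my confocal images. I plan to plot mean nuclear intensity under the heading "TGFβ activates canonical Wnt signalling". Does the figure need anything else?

**Best answer**

Yes, it needs the cytoplasm. TGFβ can raise β-catenin throughout a fibroblast, including the "active" form, without switching on Wnt transcription. For every cell, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), taking backgrounds from secondary-only cells. A proportional rise cancels out. Compare with vehicle within each experiment, and use APC knockdown to show that this ratio can rise.

Brighter nuclei with a higher ratio support your heading. With a flat or lower ratio, write "accumulation without nuclear enrichment". Findings differ between labs, so check AXIN2 expression in your own cells.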